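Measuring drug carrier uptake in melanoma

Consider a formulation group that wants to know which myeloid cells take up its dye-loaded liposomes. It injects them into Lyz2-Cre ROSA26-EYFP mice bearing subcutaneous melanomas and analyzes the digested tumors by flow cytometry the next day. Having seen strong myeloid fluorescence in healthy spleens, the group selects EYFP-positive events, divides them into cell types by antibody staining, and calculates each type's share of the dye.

The reporter was validated in spleen but is being used in tumor. There, even homozygous Lyz2-Cre may miss most neutrophils and around half of monocytes, macrophages and CD11b+ dendritic cells, understating the neutrophils' share of uptake. These expectations derive from a mammary model, and experience elsewhere is mixed, so melanoma needs its own check. Define populations by surface markers, then measure EYFP in each against a Cre-negative tumor-bearing control. Include blood and lung, where near-total alveolar macrophage labeling confirms that the system works. Calculate uptake from the complete surface-defined populations.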